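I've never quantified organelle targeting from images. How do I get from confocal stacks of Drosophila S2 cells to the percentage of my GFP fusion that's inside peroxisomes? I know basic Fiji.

Use a separate peroxisome marker, such as mCherry with a C-terminal targeting signal, to make a mask, then divide the GFP inside it by whole-cell GFP. A mask drawn from GFP itself would bias the result.

1. Acquire channels sequentially, with roughly 80 nm pixels and 0.3 µm steps through the whole cell. Keep settings constant and avoid saturation. Concanavalin A coated coverslips flatten S2 cells nicely.
2. Split channels and subtract the mean cell-free background from GFP. Avoid rolling ball subtraction here, which removes real cytosolic signal.
3. Outline each cell on a projection and save it in the ROI Manager.
4. Blur the marker stack (sigma 1 pixel), threshold with Otsu using the stack histogram, and dilate once.
5. Divide the mask by 255 and multiply it by the GFP stack in Image Calculator.
6. Make Sum Slices projections of masked and total GFP, and measure RawIntDen for each cell. Masked over total, times 100, is your percentage.

Run untargeted GFP to find the floor, since the mask includes some cytosol, and peroxisome-targeted GFP for the ceiling. Measure about 30 cells in each of three transfections, comparing similar expression levels because import saturates. The Macro Recorder makes this easy to batch.

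Confocal cannot separate matrix from surface binding, so claiming "inside" also needs protease protection.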